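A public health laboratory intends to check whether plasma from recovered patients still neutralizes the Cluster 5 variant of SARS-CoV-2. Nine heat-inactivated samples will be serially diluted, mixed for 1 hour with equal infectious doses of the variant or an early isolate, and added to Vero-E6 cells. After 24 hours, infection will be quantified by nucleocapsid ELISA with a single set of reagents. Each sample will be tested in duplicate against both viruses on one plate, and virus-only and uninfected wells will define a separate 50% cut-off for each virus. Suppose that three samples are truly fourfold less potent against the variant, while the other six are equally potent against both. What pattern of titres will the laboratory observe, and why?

Neutralizing antibody prevents infection and so reduces the nucleocapsid signal. The titre is the plasma dilution that halves this signal, relative to that virus's own controls.

Could the reagents create a difference between the viruses? Both are tested on one plate with the same reagents, so lot effects are shared. The ELISA detects nucleocapsid, whereas neutralization targets spike, and any difference in detection strength is absorbed by the separate cut-offs.

The laboratory will therefore see the true pattern. Three samples will have titres about fourfold lower against Cluster 5, equivalent to two doubling dilutions, while the other six will have similar titres against both viruses, within ordinary assay scatter.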